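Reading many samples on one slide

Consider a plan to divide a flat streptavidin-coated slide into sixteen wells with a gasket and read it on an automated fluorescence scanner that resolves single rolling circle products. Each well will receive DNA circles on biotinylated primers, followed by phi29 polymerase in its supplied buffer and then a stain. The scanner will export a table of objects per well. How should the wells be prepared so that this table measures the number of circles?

A scanner counts whatever meets its definition of an object. Products grown on flat streptavidin in ordinary buffer can be weak, irregular and many-peaked. Raising the detection threshold then discards real products, while lowering it risks counting their fragments.

The remedy belongs in the reaction. Give each well 40 µl of phi29 buffer containing 15% PEG 4000, 0.25 mM dNTPs and 8 units of polymerase, for two hours at 37 °C. This can bring the yield to roughly one round, bright object for every circle captured, possibly because the DNA sticks less to the surface. Compaction oligonucleotides are a poor substitute, since their smaller spots can be far fewer.

Both the spreading and its correction are known from one commercial coating and reaction mix. For another, assign duplicate wells to 0% and 15% PEG at about 100 fM circles, add a blank, and examine the raw scans at fixed settings. If PEG helps, titrate between 10% and 20%.

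Use PEG from the first slide, and treat the exported counts as relative until they have been checked against an independent measure of captured circles.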